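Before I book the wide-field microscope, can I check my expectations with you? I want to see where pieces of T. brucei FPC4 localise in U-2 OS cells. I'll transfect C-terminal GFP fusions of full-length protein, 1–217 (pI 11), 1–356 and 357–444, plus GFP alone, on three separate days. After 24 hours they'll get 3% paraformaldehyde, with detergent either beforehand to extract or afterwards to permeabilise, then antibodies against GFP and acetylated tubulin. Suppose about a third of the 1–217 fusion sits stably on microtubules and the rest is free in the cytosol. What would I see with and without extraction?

Let's draw two pools of the 1–217 fusion, one third on microtubules and two thirds free. Fixing first keeps both. Extracting first lets the free pool wash out, while the stably bound pool stays, provided we extract briefly in a warm microtubule-stabilising buffer.

Could the free pool hide the filaments in wide-field? It is twice as abundant, but it is spread across the cell, whereas the bound pool is concentrated into lines. If peripheral microtubules lie about a micrometre apart and each blurs to about 0.3 micrometres, we get lines roughly two to three times as bright as the gaps. U-2 OS cells are flat enough for that to show, although contrast will be poorer in the thick, crowded centre.

We might also wonder whether a fragment with a pI of 11 simply sticks to tubulin's acidic tails. It could, and that would matter for claiming a specific binding site or a role in the parasite. But we have assumed stable binding, and the picture is the same whatever force supplies it.

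The other thing to watch is our reference stain. Acetylated tubulin marks only a subset of microtubules, so some GFP filaments may have no partner in that channel. That would not argue against microtubule binding, and a total tubulin stain would identify them.

So without extraction, we should see diffuse cytoplasmic fluorescence with filaments superimposed, clearest at the thin edges of moderately expressing cells. With extraction, we should see a much crisper microtubule network on a dark background, retaining up to roughly a third of the total signal and overlapping the acetylated microtubules. GFP alone should be diffuse without extraction and almost gone with it. The extracted image will look as though nearly all the fusion is bound, so we need both preparations to appreciate the free pool. Go ahead and book the microscope.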